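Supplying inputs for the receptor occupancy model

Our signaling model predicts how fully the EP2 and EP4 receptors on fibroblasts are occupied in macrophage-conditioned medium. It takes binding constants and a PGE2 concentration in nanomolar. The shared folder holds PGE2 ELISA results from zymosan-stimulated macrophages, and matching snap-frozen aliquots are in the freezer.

1. Keep ELISA values out of the model. They can run high, probably through antibody binding to related cyclooxygenase products, which would inflate predicted occupancy.
2. Add a known 2–3 ng/mL of PGE2-d4 before extraction to correct for losses.
3. Request liquid chromatography with tandem mass spectrometry, resolving PGD2 because it shares PGE2's mass transition.
4. Calibrate PGE2/PGE2-d4 area ratios against standards, and multiply ng/mL by 2.84 for the nanomolar input.
5. Compare both assays on matching aliquots, because not every laboratory finds a gap.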